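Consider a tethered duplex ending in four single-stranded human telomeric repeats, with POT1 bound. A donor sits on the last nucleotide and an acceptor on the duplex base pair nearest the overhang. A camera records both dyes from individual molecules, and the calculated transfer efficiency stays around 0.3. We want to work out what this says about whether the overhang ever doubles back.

Start from E = 1/[1 + (r/R0)^6], with dye separation r and Förster radius R0 of about 5.4 nm. Low efficiency fixes only a distance, roughly 6 nm, which both extended and looped shapes can satisfy. Moving the acceptor four to five base pairs shifts it about 1.5 nm and nearly halfway around the helix. If that brings it within 4 nm of a looped tip, E exceeds 0.85. Therefore, keep the donor fixed and compare individual traces with acceptors at the junction and roughly four and eight base pairs inside before concluding extension.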